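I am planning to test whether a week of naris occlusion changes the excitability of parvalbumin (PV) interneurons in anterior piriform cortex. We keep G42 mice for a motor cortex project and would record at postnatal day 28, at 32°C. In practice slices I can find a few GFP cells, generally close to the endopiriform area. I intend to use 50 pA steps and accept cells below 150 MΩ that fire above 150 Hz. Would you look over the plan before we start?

Use a PV-Cre reporter for this question. The few deep cells you see are probably a different type from your motor cortex cells, because the subset that G42 labels changes between regions.

In piriform, expect G42 cells to have a resistance of about 450 MΩ, half-widths near 1.0 ms and maximum rates around 70 Hz, with interspike intervals lengthening roughly fourfold during a train. Local PV-Cre cells are nearer 75 MΩ, 0.4 ms and 200 Hz. Your criteria would reject almost every healthy G42 cell, while relaxing them would have you studying the wrong population.

Before occluding any animals, establish this in your own hands.

1. Count labeled cells by layer in both lines, or compare GFP with PV immunostaining. Expect G42 cells to be several times scarcer.
2. Scale the current to the cell by dividing the voltage change you want by its resistance. At 450 MΩ, your 50 pA step gives over 20 mV. Use 5–10 pA increments for passive measurements and about 10 pA approaching rheobase, which may be only 70 pA or so. Sampling at 20 kHz is adequate for these cells, but go faster for fast-spiking ones.
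3. Patch some neocortical GFP cells in each slice. If they fire normally, slow piriform firing is unlikely to come from your slicing or recording.
4. Collect piriform PV-Cre recordings under matching conditions. For all cells, z-score resistance, time constant, rheobase, half-width, maximum rate, adaptation ratio, sag and interspike interval variability. Run Ward's hierarchical clustering. A separate G42 branch means that the line cannot speak for PV cells here.
5. Stain for PV. Nearly all piriform PV-Cre cells should be positive, whereas the status of the G42 cells remains unknown.

The numbers above are provisional, come from young mice and vary considerably between cells. Judge recording quality by access resistance and stability, and repeat the checks if you move to adults.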